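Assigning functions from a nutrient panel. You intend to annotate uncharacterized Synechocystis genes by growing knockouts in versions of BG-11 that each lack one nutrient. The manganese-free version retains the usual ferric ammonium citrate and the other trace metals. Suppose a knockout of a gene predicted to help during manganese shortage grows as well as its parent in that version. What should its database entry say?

Check first: The medium still supplies iron. The Staphylococcus aureus ΔrsaC mutant copes poorly with manganese scarcity, but 1 µM iron is enough to make it grow normally without added manganese. If iron does this by filling in for manganese in enzymes, a cyanobacterium might get similar help. Your panel alone cannot exclude that.

Test: Prepare a metal-depleted base without manganese, iron or zinc, and preculture in it. Compare parent and knockout in the base, in three separate 1 µM add-backs, and in your original dropout. Include a known manganese-sensitive mutant if available. Synechocystis needs iron, so verify that the parent grows enough for a difference to show.

Interpretation: Look for a defect that manganese corrects and that shrinks with iron or the original recipe. Retain such genes as candidates, and seek independent evidence, such as a stronger manganese-starvation reporter signal, before calling them manganese-specific.

Action: Where that pattern appears, screen without iron. Where a defect survives the original recipe, keep that recipe for that knockout. Leave this gene's entry open until you have its iron-free result.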